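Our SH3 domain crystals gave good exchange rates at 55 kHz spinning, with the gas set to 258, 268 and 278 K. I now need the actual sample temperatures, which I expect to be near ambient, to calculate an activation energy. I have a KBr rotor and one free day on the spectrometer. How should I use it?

Most people would measure bromine T1 alone, but it can overstate spans by half while matching the settings, and miss the shift thermometer by about 10 K. Labs' experiences differ, so check yours.

Under your experimental conditions, measure both. Convert drift-corrected shifts using T = T_ref − (δ − δ_ref)/0.025, referenced to a known slow-spinning temperature. Then run sealed neat methanol, whose peak separation gives T = 409.0 − 36.54Δ − 21.85Δ² (ppm, 180–330 K). Choose methanol if another span agrees within 1–2 K. Otherwise, report each scale's activation energy.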